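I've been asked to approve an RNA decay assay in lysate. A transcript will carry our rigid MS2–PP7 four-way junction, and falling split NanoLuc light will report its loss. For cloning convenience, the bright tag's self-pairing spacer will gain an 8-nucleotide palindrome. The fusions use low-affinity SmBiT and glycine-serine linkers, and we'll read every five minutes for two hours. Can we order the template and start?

Reporter halves sticking together after the RNA has gone would be the obvious concern, but low-affinity SmBiT makes their association reversible.

The cloning change matters more, because it lengthens a rigid segment between two partners. Adding to a double helix swivels whatever lies beyond the addition, and a negligible change in distance can become a large change in direction.

This palindrome should add about four base pairs. That is only 1.1 nm, but around 130 degrees, half the angle I'd get by counting every nucleotide as a step. The intact transcript would start near background, leaving almost no fall to measure. We might even conclude that it was destroyed before the first reading.

In this junction, about 8 added nucleotides abolish signal, while about 18 allow partial recovery, probably by making roughly a half and a full turn. Longer protein linkers won't repair the loss.

So I won't approve this template. My first choice is to move the cloning site outside the tag and retain the bright spacer. If it must stay, I'll build it into additions of 16, 18 and 20 nucleotides, check each complete fold, and compare them with the original at equal RNA amounts before starting any time course.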